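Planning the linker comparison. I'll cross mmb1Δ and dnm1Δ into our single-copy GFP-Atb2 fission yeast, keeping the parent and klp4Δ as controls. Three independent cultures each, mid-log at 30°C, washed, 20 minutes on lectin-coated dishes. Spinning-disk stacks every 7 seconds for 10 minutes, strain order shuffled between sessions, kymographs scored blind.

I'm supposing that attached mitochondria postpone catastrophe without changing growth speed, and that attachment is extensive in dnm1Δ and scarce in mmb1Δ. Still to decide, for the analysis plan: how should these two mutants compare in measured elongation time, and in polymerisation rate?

Kymograph analysis is most at home with single microtubules growing freely in one plane, as they do in vitro or at the edge of a flat cell. It relies on your being able to follow one end, and on that end having room to grow. Fission yeast meets those conditions only partly.

Its interphase microtubules are bundled, so one end can hide behind another. However, the bundles are few and fairly straight, with plus ends pointing towards the tips, and your stacks should capture the leading end. At roughly 2 to 3 µm per minute, a growth phase of one or two minutes gives about 9 to 17 frames. Timing errors would need to span several frames, and differ between strains, to obscure a substantial effect, which is unlikely.

The cell tip matters more, because contact slows growth and promotes catastrophe. This limits how much extra time attachment can buy in dnm1Δ. To erase the difference, though, nearly every microtubule in both strains would have to reach the tip and collapse after the same delay. Under your supposition, those in mmb1Δ should fail earlier, either on the way or sooner after arrival, so the tip should at most compress the gap. Including time spent at the tip in your slopes could also make dnm1Δ look slightly slower, but that is easily avoided.

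Plan for a longer elongation time in dnm1Δ than in mmb1Δ, with essentially equal polymerisation rates. The parent should fall between them if its attachment is intermediate. Measure elongation time from growth onset to catastrophe, and fit the rate before tip contact.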